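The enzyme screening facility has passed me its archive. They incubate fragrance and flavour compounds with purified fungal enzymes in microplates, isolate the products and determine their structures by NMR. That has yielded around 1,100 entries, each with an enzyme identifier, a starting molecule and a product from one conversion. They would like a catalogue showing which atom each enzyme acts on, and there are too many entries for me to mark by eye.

Most people would feed the pairs to RXNMapper and flag every atom whose bonding changes. But NMR has given me only the isolated product, and the oxygen or group donor is unrecorded, just as in drug metabolism tables. The mapper may move a ketone's oxygen into a fresh hydroxyl and flag an untouched carbonyl. Such borrowing is the likely, though unproven, reason it returns far more half-right answers than maximum common substructure (MCS) alignment. LocalMapper keeps pace with MCS, so I need to judge each tool individually.

I will work from MCS. First I set aside chiral inversions and anything involving several changes, make charges and tautomers consistent, count heavy atoms, and ask whether either molecule contains the other.

If the product has grown around an intact substrate, the site is whichever atom acquired a neighbour. Any glutathione adducts must be picked out earlier and marked where the sulfur attaches, while carnitine conjugates take the carboxyl carbon.

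If the product is a fragment of the substrate, I mark the carbon that leaves at the break or, when a heteroatom leaves, the atom it was attached to. Hydrolysed esters take their carbonyl carbon, or their phosphorus or sulfur if inorganic.

Everything else is complex and gets most of my attention. Oxidative halogen loss points to the carbon that carried it. An unchanged skeleton points to altered hydrogen counts or charges. Otherwise I loosen the MCS and mark changed environments, choosing both carbons for epoxide hydrolysis and the carbonyl carbon for lactone hydrolysis. Finally, I include symmetric twins and note which rule decided.

These tools may rank differently on my enzymes, so I will check by hand. Expecting accuracy p = 0.9 with margin e = 0.05, I need 1.96²p(1−p)/e², or about 140, random entries. Exact, partial and neighbour-only hits get separate columns, since counting any overlap would flatter RXNMapper. In the partial hits, I will look for old atoms sitting in new groups.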